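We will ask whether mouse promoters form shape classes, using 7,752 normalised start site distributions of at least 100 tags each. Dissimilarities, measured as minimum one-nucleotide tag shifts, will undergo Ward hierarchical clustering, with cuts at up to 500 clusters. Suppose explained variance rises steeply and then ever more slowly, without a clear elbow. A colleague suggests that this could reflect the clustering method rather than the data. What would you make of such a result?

I would read the result as showing that promoter shapes vary largely continuously under this measure, with no natural number of classes. The choice of Ward clustering is unlikely to be the explanation.

Your colleague is right that the curve must rise and flatten. Splitting clusters explains more variance, and the largest gains come first. The informative feature is whether those gains drop abruptly. If the promoters fell into a few compact, well-separated groups, splits between groups would each explain a great deal, and subsequent splits within groups would explain very little. That would give an elbow.

For the method to be responsible, Ward would have to miss such groups. It is greedy and cannot undo early merges, so it misplaces some borderline promoters and explains somewhat less variance than the best possible partition. Those errors matter least when groups are well separated. Ward also favours compact clusters and readily carves them out of continuous data, so its usual danger is making classes look more real than they are. Finding no preferred cut despite that tendency favours a continuum.

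The rest of the design supports this reading. With 7,752 promoters, any common class would have hundreds of members, and 500 clusters extends far beyond any useful classification. The shift distance treats nearby start sites as similar, and at 100 tags or more, sampling noise should be small beside major differences such as a sharp peak versus initiation spread over tens of nucleotides.

The steep early rise means that a few broad contrasts, probably led by width, capture much of the variation. Labels such as sharp and broad therefore remain useful summaries, and the curve does not exclude rare or heavily overlapping types. Report it as graded variation without evidence of well-separated classes, and describe any chosen cut as a convenient subdivision.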